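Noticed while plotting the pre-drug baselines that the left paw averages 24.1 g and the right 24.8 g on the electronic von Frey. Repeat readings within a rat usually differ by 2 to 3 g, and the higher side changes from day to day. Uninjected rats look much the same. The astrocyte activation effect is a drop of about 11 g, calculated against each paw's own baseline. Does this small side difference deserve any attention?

No, that looks like ordinary measurement noise. The 0.7 g gap is well below your 2 to 3 g repeat variation, the higher side switches from day to day, and uninjected rats look the same. It is also tiny beside an 11 g drop, and using each paw's own baseline already accounts for any offset.

Carry on as you are, averaging three to five readings per paw and alternating which side you test first. I would only look again if one side became consistently lower by several grams in the same rats across days.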